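If a stain disappears, have the cells that it marks disappeared? Give senescent cancer cells a day of bafilomycin, a lysosome inhibitor, and a week later their standard stain may be almost gone. They are still large and still carry arrest markers. The drug has probably disabled the enzyme that makes the colour.

So a treatment can reach the messenger without touching the state it reports. Now take a bacterial problem.

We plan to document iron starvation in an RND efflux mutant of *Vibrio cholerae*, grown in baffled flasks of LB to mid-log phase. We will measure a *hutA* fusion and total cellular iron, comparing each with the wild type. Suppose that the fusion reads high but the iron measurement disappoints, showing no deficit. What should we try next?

Once again, the perturbed cells make our signal, and the perturbation may change its making. Efflux loss is our drug, and *hutA* is our stain, though this time the signal is inflated. Losing efflux activates the envelope stress regulator CpxR, which induces *hutA* while other Fur targets stay put. We could spend months chasing that apparent shortage.

You may want to add 500 µM iron next. The signal will fall, but both explanations predict that, because iron turns off Cpx. Removing siderophore synthesis turns it off too. Instead, measure *irgA*, *tonB1* and *vibF*, and delete *cpxR* from mutant and wild type. If those genes are flat and the *hutA* difference disappears, report Cpx induction, with no evidence of iron limitation in LB.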